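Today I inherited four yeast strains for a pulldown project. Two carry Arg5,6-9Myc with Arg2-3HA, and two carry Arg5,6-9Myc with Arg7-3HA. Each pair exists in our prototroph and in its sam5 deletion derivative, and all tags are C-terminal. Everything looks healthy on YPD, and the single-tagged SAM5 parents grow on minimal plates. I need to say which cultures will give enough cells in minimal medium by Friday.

The parents cannot answer this, because tags tolerated separately can cause arginine auxotrophy together. I might excuse the Arg2 pair, since processing of Arg5,6 should leave the Arg2-binding kinase free of Myc, but that pair can fail regardless. Genotype matters too. My provisional failures are the Arg2 pair with SAM5 intact and the Arg7 pair with SAM5 deleted, while the deletion should relieve the Arg2 pair. That rests on plate evidence from one background, and our tags may differ.

1. I will gather untagged, single-tagged and double-tagged strains for both genotypes, including independent isolates.
2. I will wash them and spot tenfold dilutions from OD 0.5 onto YPD, minimal medium, and minimal medium with 1 mM arginine. Failure confined to a double and rescued by arginine implicates that combination.
3. I will grow the survivors in liquid minimal medium, calculate log2(final OD / starting OD), and redilute, since reserves might provide one or two doublings.

Any failing pair needs a tag moved or changed, followed by retesting. Feeding arginine would deliver Friday's pellets, but their pathway would be defective and repressed.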